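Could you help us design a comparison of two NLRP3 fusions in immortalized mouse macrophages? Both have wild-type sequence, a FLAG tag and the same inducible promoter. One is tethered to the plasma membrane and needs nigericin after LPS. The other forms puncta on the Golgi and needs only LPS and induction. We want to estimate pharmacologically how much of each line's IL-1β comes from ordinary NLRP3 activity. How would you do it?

Your lines differ in more than location, since one waits for a signal and the other is driven into active clusters by its tag. Treating the fraction inhibited as the fraction dependent assumes that a drug works equally well on both. For a compound that keeps its target shut, that can fail, probably because enforced clustering works the target loose.

With MCC950, which keeps the NACHT domain shut, the plasma membrane line should respond well. The Golgi line is likely to show only mild inhibition, with no clear dose dependence. You would underestimate its reliance on NACHT, and might credit the remainder to a Golgi pathway that doesn't exist.

A scaffold that frees NLRP3 from its trigger can also make it MCC950-resistant, even if the protein is wild type and is made in the drug's presence. Other inhibitors remain effective, so the leftover signal is no evidence of a bypass. Give both lines separate titrations of MCC950 (0.1–10 µM), CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM), starting 30 minutes ahead of LPS and inducer. Harvest at about 11 hours, including a final nigericin treatment for the line that needs it, and express each value as a percentage of that line's own vehicle. Exclude doses that inhibit a trimerized pyrin domain, since those act somewhere other than NACHT. Report the curves side by side, and judge dependence from the whole panel.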